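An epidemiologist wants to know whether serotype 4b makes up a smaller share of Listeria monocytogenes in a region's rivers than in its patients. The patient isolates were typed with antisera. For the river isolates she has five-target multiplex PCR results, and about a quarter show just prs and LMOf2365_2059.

Most people would count that quarter as 1/2b and compare the remaining 4b share. However, bands track genes, so that count equals true 1/2b, 3b and 7, plus 4b lacking LMOf2365_1900 (ST782), plus 1/2a that lost lmo0737 and acquired LMOf2365_2059. Rivers can contain both extra groups, and rerunning the PCR leaves the sum unchanged. Hidden 4b would consequently exaggerate any river deficit. Resolve those isolates through core-genome relatedness to serotyped references or complete O and H serology. Then calculate the share as (originally identified 4b + reassigned 4b) / all river isolates.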